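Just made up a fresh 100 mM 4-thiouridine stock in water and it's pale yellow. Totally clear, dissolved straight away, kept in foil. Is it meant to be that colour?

Yes, pale yellow is normal for 100 mM 4-thiouridine. It absorbs strongly near 330 nm, and at that concentration the tail of the absorption takes out a little violet light. A clear solution that dissolved straight away is just what you want, so go ahead and use it.

To keep it in good condition:

- Freeze it at -20 °C in single-use aliquots, still wrapped in foil.
- Thaw it just before use, mix well, and keep it out of bright light.
- Pass it through a 0.2 µm filter before aliquoting if it's going onto cells.

For labelling, a 1:1,000 dilution into warm medium gives 100 µM.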